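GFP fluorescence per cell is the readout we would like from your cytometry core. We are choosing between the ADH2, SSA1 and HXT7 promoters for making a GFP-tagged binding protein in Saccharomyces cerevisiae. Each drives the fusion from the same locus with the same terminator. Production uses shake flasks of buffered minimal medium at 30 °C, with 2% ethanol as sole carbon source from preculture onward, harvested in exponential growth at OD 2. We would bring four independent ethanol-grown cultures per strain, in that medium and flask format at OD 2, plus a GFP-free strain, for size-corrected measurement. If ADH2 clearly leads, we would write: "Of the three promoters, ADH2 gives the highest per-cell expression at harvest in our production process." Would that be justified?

My first thought with these promoters is carbon source, since ADH2 is strongly repressed by glucose, HXT7 responds to glucose level, and SSA1 responds to stress and growth phase. A ranking obtained in one condition could easily reverse in another. But you're growing on ethanol from preculture onward and bringing cells in the production medium and flask format at the harvest density. Aeration, ethanol evaporation and any stress are therefore part of the process you want to describe, and there's no glucose-to-ethanol switch to mistime.

Next, does fluorescence track the amount of fusion? GFP needs oxygen to mature, but cells growing exponentially on ethanol must be respiring, and the buffered medium and common temperature give no reason for brightness to differ by promoter. Could different growth rates leave different fractions immature? Taking a maturation half-time of half an hour, doubling times of four and six hours would give about 89% and 92% mature protein. That wouldn't create a clear lead.

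What about the constructs? The locus, terminator and protein are shared, so differences in transcription, or in translation from each promoter's leader, are real contributions to what you're choosing between. Cleaved or nonbinding fusion could still fluoresce, which would matter for a claim about purified, active yield. Your sentence only claims expression, though.

Then there's the measurement itself. The GFP-free strain gives us autofluorescence in the same medium, and four independent cultures let us judge the lead against variation between flasks. Size correction keeps a strain from winning just because its cells are bigger or more heavily budded. Strictly, that makes the readout expression per cell at comparable size, which is a sensible basis for comparing promoters and is clear from describing the measurement.

Finally, might another promoter win in stationary phase, in glucose or per liter of culture? It might, but you've restricted the statement to these three promoters, per cell, at harvest in your process, and that's what we would be sampling.

So yes, if ADH2 clearly leads across the independent cultures, the sentence is justified. Bring them over as planned.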